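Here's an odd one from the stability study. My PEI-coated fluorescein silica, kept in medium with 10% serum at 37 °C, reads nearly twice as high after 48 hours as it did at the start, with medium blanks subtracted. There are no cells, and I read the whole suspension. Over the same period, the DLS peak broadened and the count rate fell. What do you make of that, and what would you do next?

Your particles are probably dissolving and releasing fluorescein. Closely packed dye quenches itself, and a PEI coating can dim it strongly, so it gets brighter as it escapes, and a whole-suspension reading counts it all. Even a modest release could double the signal. Silica can dissolve substantially in two days in warm medium, and PEI can speed that up. The DLS fits, because eroding particles scatter less, leaving serum proteins to contribute more of the signal.

Dye could also be leaching from intact particles while they aggregate and settle. A smaller contribution may come from pH, since bicarbonate medium turns alkaline outside a CO2 incubator, both brightening fluorescein and accelerating dissolution.

I'd do the following, starting with any sample you have left:

1. Separate particles from released dye in aged and freshly prepared suspensions. Spin at about 20,000 g for 20 to 30 minutes, then read the supernatants and resuspended pellets at equal volume and pH. A much brighter aged supernatant confirms release, while a brighter aged pellet suggests the PEI is coming off.
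2. Measure the pH of the aged medium. If it has drifted, repeat under 5% CO2 or in HEPES-buffered medium without bicarbonate.
3. Look at the pellet by TEM after a quick water rinse. Hollow or ragged particles mean dissolution, while intact clumps favour leaching and aggregation. Silicon in the supernatant by ICP-OES will put a number on it.
4. Repeat at 0, 2, 6, 24 and 48 hours, with a separate plastic tube for each. Include uncoated particles and free fluorescein in medium, to reveal effects of the PEI and the medium. Use your intended cell dose, because dilute silica dissolves proportionally more.

If it is dissolution, shorten exposures to the window in which most dye still pellets, or add a dense silica shell before the PEI to slow it. If it is only leaching, use covalently coupled dye and wash until the supernatant is dark. Either way, keep stocks in ethanol and dilute into medium just before use. For the study, report the fraction of dye released, since total fluorescence isn't tracking particle concentration. To avoid undercounting the dimmed dye in the pellet, dissolve the silica first: bring both fractions to 1 M NaOH, rock overnight and read against standards of the same coated particles in medium, treated identically.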